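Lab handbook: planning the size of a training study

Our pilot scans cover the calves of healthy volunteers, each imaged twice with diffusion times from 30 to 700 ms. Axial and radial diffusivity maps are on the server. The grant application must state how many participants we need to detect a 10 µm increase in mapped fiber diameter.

1. Fit the random permeable barrier model freely to region-averaged radial diffusivity, because averaging steadies the estimate of free diffusivity, D0.
2. Divide D0 by mean axial diffusivity above 50 ms, expecting about 0.9.
3. Fix D0 at the cohort's ratio times each person's axial mean. Unscaled axial diffusivity probably overshoots, shrinking diameters and distorting the variance behind your sample size.
4. Map diameter with the membrane time scale τ bounded around regional estimates, to limit noise.
5. Calculate sample size, then repeat with D0 shifted ±10%, because even wrong parameters give believable diameters.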